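Traces of calcium remain in an ordinary calcium-free wash, and they are probably enough to hold the human ion channel TRPM2 inactive. A stronger calcium-binding agent allows partial recovery. The general difficulty is that the environment chosen to represent absence can still deliver the stimulus.

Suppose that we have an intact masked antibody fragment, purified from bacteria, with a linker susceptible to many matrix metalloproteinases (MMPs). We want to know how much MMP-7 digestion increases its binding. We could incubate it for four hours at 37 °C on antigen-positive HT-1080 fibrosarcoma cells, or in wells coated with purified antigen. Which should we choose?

The cell layer, like the wash, may provide what we meant to withhold. Cleavage during incubation would raise the undigested signal and understate the mask's performance.

This is a suspicion for our assay, but HEK-293T, often assumed to be protease-poor, expresses MMP-2, -11, -15, -16 and -17 and can almost fully activate such constructs. Findings vary among laboratories. Nor is stronger chemical suppression a dependable answer: marimastat leaves residual activity in HEK-293T, whereas knocking out all five genes can eliminate it.

Choose the coated wells. If cells are needed later, first blot fragment incubated with them for a shortened band. Should one appear, profile their MMP family by RT-qPCR, delete the expressed candidates, and confirm that the fragment then survives the four hours intact.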